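Fat cells crawl through a fly pupa at a few micrometres a minute. Label their actin skeleton with Utrophin-GFP and they slow down, probably because the label stabilises it. Another label, GMA-GFP, changes their speed for unknown reasons while producing perfectly ordinary pictures.

Cell biologists meet similar trouble with probes for the membrane lipid PI3P. By occupying the lipid, these disperse the cell's central recycling compartment. Yet cargo is released at its usual rate, so a routine test of function raises no alarm.

In each case, convincing data describe a system altered by the means of studying it. Now consider a proposal from vision research.

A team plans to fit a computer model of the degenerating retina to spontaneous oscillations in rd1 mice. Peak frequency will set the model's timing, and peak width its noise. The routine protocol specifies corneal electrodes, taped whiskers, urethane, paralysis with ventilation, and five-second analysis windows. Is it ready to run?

Once again, all the subjects receive an agent with access to the machinery being measured, leaving no untouched baseline. The anaesthetic takes the place of the labels, and a handsome spectral peak offers the same false comfort as a normal picture. The resemblance is one of pattern only, and the direction has to be learned from the retina itself: this model would come out too slow and too regular.

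Urethane produces a tall peak at 7–8 Hz, only about 1 Hz wide, and nobody knows why. Under ketamine/xylazine, even with paralysis and ventilation, the peak is about 5 Hz wide and sits at 10–15 Hz, consistent with the frequency in isolated retina.

The team should switch to intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). This lasts about an hour, so 10% ketamine supplements must come sooner, on a schedule established in unparalysed mice and backed by continuous heart-rate monitoring. With little evidence, and none from awake animals, they should report the fitted parameters as those of ketamine/xylazine-anaesthetised mice.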